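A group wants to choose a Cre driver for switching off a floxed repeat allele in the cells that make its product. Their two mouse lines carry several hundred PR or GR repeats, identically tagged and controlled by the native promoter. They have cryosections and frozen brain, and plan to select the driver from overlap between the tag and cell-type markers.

Section signal is roughly background + (abundance × epitope accessibility × detection gain). Matching promoters and tags guarantees neither equal abundance nor equal accessibility. Long polyPR can therefore look blank beside bright polyGR. Anti-PR also needs enough accessible protein, so both stains can fail together.

It follows that expression needs evidence from outside sections. Measure shared transcript sequence by RT-qPCR, then immunoassay SDS-denatured lysate for PR against wild-type background. Positive lysate with blank sections means expressed, location unknown. A driver chosen from polyGR's distribution then remains provisional for polyPR.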